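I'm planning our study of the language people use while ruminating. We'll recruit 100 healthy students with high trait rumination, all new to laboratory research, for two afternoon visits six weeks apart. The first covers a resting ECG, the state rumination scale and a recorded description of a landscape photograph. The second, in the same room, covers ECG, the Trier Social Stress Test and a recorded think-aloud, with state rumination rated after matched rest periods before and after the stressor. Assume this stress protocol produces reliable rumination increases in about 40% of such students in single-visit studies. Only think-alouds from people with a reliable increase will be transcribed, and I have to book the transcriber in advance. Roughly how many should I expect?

One hundred students at 40% would give forty transcripts, but that rate comes from single visits, and these students have to pass through an earlier session and a six-week gap.

At the first visit they have an ECG, complete the scale and describe a landscape. Could that blunt the later stress response? Speaking into a recorder offers a little practice, but there is no judging panel, mock interview or arithmetic, so I wouldn't expect the habituation that comes from repeating the stressor. Familiarity with the room and questionnaire might lower their second baseline, leaving more room for an increase. After six weeks, and with a rest before each rating, I have little reason to put a large number on either effect.

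The gap itself is a more direct way to lose people. Some students will become busy or stop replying, and a single-visit rate includes none of that loss. As a planning assumption, I would expect about ninety to return and complete the stressor.

Those ninety then supply two ratings. High trait rumination could put some near the ceiling, but the 40% already describes such students, so I shouldn't subtract for that again. Matched rests keep the ratings comparable. Thinking aloud could sustain rumination if it precedes the final rating, but I take the quoted rate to apply to this protocol and the same definition of reliable change. That leaves about thirty-six qualifying, of whom one might have a failed or nearly silent recording.

I would expect roughly 35 usable think-alouds and book the transcriber for that number, with the single precaution of agreeing that the final total can move by about ten either way. Chance alone produces nearly that much variation in a sample this size, and my return rate is only an assumption. I am fairly confident of landing between 25 and 45, and I would make no further adjustment for the first visit.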